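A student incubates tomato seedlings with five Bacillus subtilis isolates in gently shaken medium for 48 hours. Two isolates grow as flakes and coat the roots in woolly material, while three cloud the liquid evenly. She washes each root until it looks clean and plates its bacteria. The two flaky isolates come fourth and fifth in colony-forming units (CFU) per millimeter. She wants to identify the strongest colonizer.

Counts from washed roots record only the cells that withstand washing, and an aggregating strain can lose most of its biofilm at that step.

**1. Does her ranking show that the flaky isolates colonize poorly?**

No. The woolly material may have been most of their root population. Washing until it vanished penalized those isolates, and no amount of sonication recovers discarded cells.

**2. How should she repeat the measurement?**

She should give every root just two slow dips in fresh medium, leaving attached clumps alone. Photographs of spare seedlings before and after dipping will reveal which isolates still shed biomass. Their counts are lower bounds.

**3. What else should she measure, and how should she decide?**

She should measure spread, using at least six more colonized seedlings per isolate. Each is dipped and placed in fresh medium beside a sterile seedling, with no other inoculum. After 48 hours at about 90 rpm, she dips the new root, disperses its bacteria and plates them. She then ranks mean log CFU/mm for each assay. If the rankings conflict and the photographs show heavy shedding, spread deserves more weight.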